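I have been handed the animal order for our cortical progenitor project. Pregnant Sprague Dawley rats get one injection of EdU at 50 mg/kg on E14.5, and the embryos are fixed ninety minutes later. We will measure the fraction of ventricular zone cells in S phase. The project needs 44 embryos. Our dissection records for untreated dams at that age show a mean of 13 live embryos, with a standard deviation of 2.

My first question is whether untreated counts apply to injected animals. They can mislead when rats carry to term after EdU. Above about 25 mg/kg, damage over subsequent cell divisions can reduce the number born, and for that kind of experiment I would drop to between 10 and 25 mg/kg before buying more dams.

Here, though, we fix the embryos after ninety minutes. That is far shorter than one cell cycle in these progenitors, so there is no time for further rounds of division and the embryo loss that may follow. The embryos present at injection are the ones I will dissect. I can keep 50 mg/kg and use our records as they stand.

I only need the ordinary allowance for variation between litters. For roughly 95% assurance, four dams give 4 × 13 − 1.645 × 2 × √4, or about 45 embryos, which covers our 44. Three would average only 39. I will order four confirmed pregnant dams and run the protocol as written.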